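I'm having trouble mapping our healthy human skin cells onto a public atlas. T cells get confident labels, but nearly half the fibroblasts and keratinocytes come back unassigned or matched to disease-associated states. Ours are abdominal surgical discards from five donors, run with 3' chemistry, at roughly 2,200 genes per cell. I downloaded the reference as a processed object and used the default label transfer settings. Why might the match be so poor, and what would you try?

My best bet is a processing mismatch between your samples and the atlas. Fibroblasts and keratinocytes respond strongly to delays after surgery and long warm digests, switching on stress and inflammatory genes that resemble disease. Score the poorly mapped cells for FOS, JUN, HSPA1A, IL6 and CXCL8, and compare scores with each donor's time to processing. If they track, remove those signatures from the mapping features, and chill and process future tissue sooner.

The next possibility is reference coverage. Both cell types vary by body site much more than T cells do, so check whether the atlas includes healthy trunk skin. Also check its chemistry and digestion protocols, since your cells may match disease samples simply because those were prepared like yours.

Then check the processed object itself. Gene identifiers and normalisation must match, and most of its variable genes should be present in your data. Your depth should be ample.

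The quickest test is to map an independent healthy 3' skin dataset with identical settings. If that also fails, suspect the reference or settings, and try mapping each lineage separately to healthy reference cells, or use scANVI with scArches. If it maps well, look to your tissue handling.

You can always transfer broad labels and annotate subtypes by markers. I wouldn't interpret the disease labels without confirming them on sections.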